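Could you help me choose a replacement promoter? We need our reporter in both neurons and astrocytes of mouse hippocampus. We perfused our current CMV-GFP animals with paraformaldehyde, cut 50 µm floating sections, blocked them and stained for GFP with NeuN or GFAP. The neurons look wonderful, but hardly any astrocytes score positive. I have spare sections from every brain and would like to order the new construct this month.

Hold the order, because your promoter may already work. Aldehyde fixation can leave expressing astrocytes poorly stained while neurons stay bright, probably by masking epitopes. Before blocking, heat spare sections at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. Stain and image them identically alongside unheated neighbors, including transgene-negative tissue in both sets. Evidence for this effect is limited, so compare your own GFP-positive fractions of GFAP cells. If heating raises the fraction and negatives stay blank, judge the promoter from heated sections.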